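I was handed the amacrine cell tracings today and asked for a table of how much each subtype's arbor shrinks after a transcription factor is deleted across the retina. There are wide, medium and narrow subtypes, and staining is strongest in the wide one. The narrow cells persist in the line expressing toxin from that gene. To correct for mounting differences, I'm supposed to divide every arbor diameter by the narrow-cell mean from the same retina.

My denominator has to be unaffected by deletion, and escaping the toxin doesn't establish that. Narrow cells might express a little factor and need it. If so, I expect them to get narrower still, and dividing by them would hide shrinkage. Equal proportional losses would cancel completely.

I'll request background-subtracted in situ measurements, checked against knockout, and compare raw narrow-cell diameters at matched locations. Meanwhile, I'll tabulate absolute diameters and account for mounting batch. The precedent covers just one factor, so these tracings must tell me whether, and how far, my reference moves.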